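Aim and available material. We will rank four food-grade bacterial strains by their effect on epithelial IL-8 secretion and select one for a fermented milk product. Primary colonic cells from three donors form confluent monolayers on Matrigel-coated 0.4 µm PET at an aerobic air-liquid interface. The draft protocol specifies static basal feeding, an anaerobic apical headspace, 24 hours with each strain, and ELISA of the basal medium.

The proposed membrane has been qualified only in air. Anaerobic coculture can strip it of most cells, so low IL-8 could reflect missing epithelium and select the wrong strain.

**Support.** We will substitute 8 µm PET with an anchored collagen film, as large pores alone prevent confluence. After plasma, aminosilane, and glutaraldehyde treatment, each membrane will receive 200 µL of neutralized 1 mg/mL collagen I in a 12 mm mold. The gel will be dried at 40 °C for at least 5 hours, rinsed, mounted on an oxygen-impermeable insert, disinfected, and coated with 1% Matrigel.

**Qualification.** Because supporting evidence is sparse, every donor will undergo the complete exposure on both supports. Whole-membrane imaging will determine acceptance, since dead-cell fractions omit detached cells.

**Ranking.** The composite can itself raise baseline IL-8 severalfold. Within each donor, we will calculate log₂(IL-8 with strain ÷ IL-8 without bacteria), using matched anaerobic composite cultures, then average across donors. Strains that reduce coverage will be reported as damaging and will not be selected.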